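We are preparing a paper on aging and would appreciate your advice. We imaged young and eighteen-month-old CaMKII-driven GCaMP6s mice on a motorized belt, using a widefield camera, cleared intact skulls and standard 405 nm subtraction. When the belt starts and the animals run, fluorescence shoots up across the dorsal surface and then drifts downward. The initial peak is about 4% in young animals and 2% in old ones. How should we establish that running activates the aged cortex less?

Your camera records light that has crossed blood on its way to the indicator and again on its way back. When running changes the amount of blood in that path, brightness changes too. Through cleared skull, the result can be a rapid upswing and slow downturn of a few percent with no calcium sensor present. Vessels change with age, so your difference could be partly vascular. Subtracting 405 nm may not fix this, because that light is absorbed differently and samples different depths.

First, and above all, record GFP-only mice at both ages. Match the expression pattern, clearing procedure, optics, belt protocol and any drugs. Young controls cannot stand in for old ones.

Second, treat all four groups alike. Use ΔF/F = (F − F0)/F0 with a resting baseline F0, apply the same subtraction, and average by region around running onset at comparable speeds.

Third, see whether corrected GFP is flat during both the peak and the later drift. The warning about 405 nm comes from a single laboratory, and your correction may pass. If you recalibrate it using GFP animals, validate it on animals excluded from the calibration.

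Fourth, subtract the age-matched GFP response from each GCaMP response, then compare those differences between ages. Obtain intervals by drawing mice with replacement and then onsets within each mouse. Unequal brightness and background make this inexact, so require a clear margin.

Fifth, consider replacing the dorsal skull with glass in new cohorts. This takes away most of the rapid artifact, but the downturn survives, so those cohorts also need controls.

Finally, confirm the age effect with electrophysiology or somatic two-photon imaging at matched running speeds. If you must submit sooner, say that onset fluorescence was smaller in old mice and that neural and hemodynamic contributions have not been separated.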